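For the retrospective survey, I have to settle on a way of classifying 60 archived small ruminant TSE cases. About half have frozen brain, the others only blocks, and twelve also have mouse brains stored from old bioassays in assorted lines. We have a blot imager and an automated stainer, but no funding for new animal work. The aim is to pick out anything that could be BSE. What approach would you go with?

I would use discriminatory immunohistochemistry as the common screen for every case with blocks, and add a discriminatory Western wherever there is frozen brain.

Stain serial sections of obex, plus lymphoid tissue where available, with an N-terminal antibody such as P4 or 12B2 and a core or C-terminal antibody such as R145. BSE characteristically loses intracellular N-terminal labelling while retaining the C-terminal signal. For blots, pair Sha31 or 6H4 with P4, looking for a roughly 19 kDa unglycosylated band, weak P4 binding and dominant diglycosylated PrP. Include small ruminant BSE, classical scrapie and, if obtainable, CH1641 controls.

Pilot about six cases with both materials first, because prolonged fixation can weaken staining and mimic epitope loss. Then fix your criteria and read blind, classifying cases as classical scrapie, atypical scrapie, BSE not excluded or untypeable. Any BSE-like or discordant result should go into the third group.

Blot the stored mouse brains individually as supporting evidence only, ideally against controls from the same line, since the host can change the pattern. BSE can give 21 kDa in some mice of certain ovine ARQ lines, and scrapie often gives 19 kDa in ovine VRQ or bovine PrP mice. A scrapie-like mouse result should not clear a suspicious original sample. If old records cover one homogenate in all three types, poorest transmission in VRQ mice is another reason to flag it.

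Send flagged cases to your reference laboratory, because CH1641-like scrapie can resemble BSE and mixed infections can mask it. Keep some frozen tissue untouched, as they may be able to use PMCA to investigate without new animals.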